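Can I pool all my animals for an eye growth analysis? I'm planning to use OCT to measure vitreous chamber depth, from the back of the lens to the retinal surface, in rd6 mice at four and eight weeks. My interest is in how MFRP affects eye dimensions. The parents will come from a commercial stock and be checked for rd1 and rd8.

Those depths come from locating the retinal surface, so thinning or detachment shifts them. Commercial rd6 stock can conceal Pde6b rd10, and mice homozygous for both have detached retinas with no outer nuclear layer by six weeks. You could mistake that for altered growth. An rd1 test covers exon 7 and won't detect it. Retinal scans at four and six weeks expose homozygotes, though not carriers. Sanger sequence Pde6b exon 13 in the parents, check the coding strand for c.1678C>T, and pool only offspring of C/C pairs.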